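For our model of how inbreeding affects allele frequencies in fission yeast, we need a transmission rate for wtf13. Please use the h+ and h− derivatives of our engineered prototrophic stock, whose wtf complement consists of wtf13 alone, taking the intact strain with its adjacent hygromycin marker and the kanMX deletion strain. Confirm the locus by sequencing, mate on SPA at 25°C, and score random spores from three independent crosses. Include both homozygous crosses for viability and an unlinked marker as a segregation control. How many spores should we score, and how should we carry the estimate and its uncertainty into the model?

The two alleles I am comparing differ in their resistance cassettes as well as in wtf13, so a marker cost could pass for drive. If I germinate spores without drugs and then replica plate, neither class faces selection before it is counted, and the homozygous crosses should expose any substantial viability cost. The adjacent hygromycin marker should rarely recombine away. Other wtf genes could ordinarily suppress killing or drive on their own, but this stock has none, and the unlinked marker will reveal general distortion.

Spores inheriting both copies of chromosome III would carry the antidote and could be enriched among survivors. They should be uncommon in this shared background, and scoring both drugs will reveal them as double resistants, which I can report separately from the haploids. I see no strong reason to alter the crosses.

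For precision, 600 spores give a 95% interval of about four percentage points either way at 50% transmission, and about 2.4 at 90%. Beyond that, variation between crosses may matter more than counting error, and three crosses will estimate it only roughly.

The likelier mistake comes in the model, because I am measuring transmission among survivors. If a fraction k of the spores lacking wtf13 die, transmission is t = 1/(2 − k), and heterozygotes yield 1 − k/2 of the normal viable output. Using t without that loss would overstate the driver's advantage. Inbreeding then acts by reducing how often heterozygotes form.

I will go ahead as planned and score 200 spores from each of the three heterozygous crosses. I will estimate t with a beta-binomial model, restricting it to between 0.5 and 1 if drive is evident, convert each posterior draw to k = 2 − 1/t, and run those draws through every inbreeding level. The resulting bands will describe unsuppressed wtf13 in this background at 25°C.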